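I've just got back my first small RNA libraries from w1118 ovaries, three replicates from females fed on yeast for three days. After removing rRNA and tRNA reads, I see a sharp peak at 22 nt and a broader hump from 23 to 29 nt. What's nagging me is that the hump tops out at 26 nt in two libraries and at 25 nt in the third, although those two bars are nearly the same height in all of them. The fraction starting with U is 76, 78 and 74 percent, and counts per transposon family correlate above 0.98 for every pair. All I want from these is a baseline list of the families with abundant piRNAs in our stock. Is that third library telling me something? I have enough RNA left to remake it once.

No, the third library looks fine, and I wouldn't remake it. When the 25 and 26 nt bars are nearly tied, a slight difference in gel excision or ligation can swap them. Your U fractions and correlations show good agreement, and the profile is what you'd expect from ovarian miRNAs and piRNAs.

For your list, take the 23 to 29 nt reads, remove remaining miRNAs and structural RNAs, and map to transposon consensus sequences, allowing up to three mismatches. Normalize to a million genome-mapped reads in that size range, then rank families by their mean across all three libraries. Report sense and antisense counts separately, since antisense reads better reflect silencing potential.

Keep the spare RNA at −80 °C in case you later want to measure transposon transcripts.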